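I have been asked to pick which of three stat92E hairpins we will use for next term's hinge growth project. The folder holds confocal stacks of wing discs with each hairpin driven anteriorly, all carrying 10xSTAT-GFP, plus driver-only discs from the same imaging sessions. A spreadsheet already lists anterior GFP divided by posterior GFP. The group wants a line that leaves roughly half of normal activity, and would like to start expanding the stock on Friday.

Wing disc cells that lose Stat92E make more Unpaired, because JAK/STAT normally restrains expression of its own ligand. The surplus escapes and drives posterior signalling above normal. Each spreadsheet ratio therefore mixes an anterior loss with a posterior gain, and a line listed at one half could retain well over half its activity. I could easily recommend too weak a hairpin.

I will subtract background and divide each line's anterior hinge GFP by anterior hinge GFP in stage-matched driver-only discs. The value nearest 0.5 identifies my candidate. Then I will compare posterior with control posterior. There is no established fold increase to correct by, so each line needs its own measurement.

The growth project also needs to know that this extra signalling can change fate. I will check the candidate's posterior for reduced mirror and ectopic Nubbin. If they need normal neighbours, dome RNAi will not help, since it also lets ligand escape. I would propose Dome lacking its intracellular domain, which traps Unpaired, and measure whether its possibly milder block is sufficient.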